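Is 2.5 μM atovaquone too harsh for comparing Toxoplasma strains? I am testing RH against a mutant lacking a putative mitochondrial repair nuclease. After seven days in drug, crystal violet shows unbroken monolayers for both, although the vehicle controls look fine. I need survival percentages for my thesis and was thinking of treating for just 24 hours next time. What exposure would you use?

Plaque counts reflect how fast parasites grow as well as how many live. A mitochondrial repair mutant can survive your dose and still leave the monolayer unbroken on day 7. I would keep the exposure continuous and wait until about day 12. A 24-hour pulse tests the ability to rebound after washout, which is a separate trait.

Give about 500 tachyzoites per well 4–5 hours to invade, aspirate, and add drug or vehicle. Leave the scoring plates alone, and examine duplicates at high power on days 5 and 7. Healthy vacuoles clustered in an intact cell layer mean there are survivors worth waiting for.

Put vehicle wells on their own plates and fix them on days 5–7, while plaques are distinct. Fix both treated strains on the same later day and count even tiny plaques. Your percentage for each strain is 100 × treated count / vehicle count.

State both fixation days in the thesis. Day 12 comes from a single mutant lineage, so let your duplicates show when the clusters become countable.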